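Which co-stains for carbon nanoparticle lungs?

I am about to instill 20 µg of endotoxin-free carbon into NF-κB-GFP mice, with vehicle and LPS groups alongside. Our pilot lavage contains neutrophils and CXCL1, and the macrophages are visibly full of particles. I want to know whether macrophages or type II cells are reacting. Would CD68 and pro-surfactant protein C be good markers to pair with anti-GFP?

The markers are reasonable, but expect little or no GFP to pair them with. Such a mild sterile dose can leave all cells unstained in an inflamed lung, probably through insufficient sensitivity. Your LPS group only checks detection of strong activation. Let qPCR on separated cells decide.

Use at least four independent preparations per group at 12 hours, adding macrophage samples at 3 and 6 hours. Lavage, perfuse and digest with dispase. Remove CD45-positive cells and fibroblasts, and use your pro-surfactant protein C antibody to check purity. Sort the lavage macrophages, since stray neutrophils contribute Tnf and Il1b.

Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the mean Ct of Actb and Hprt to get ΔCt, then subtract the same population's time-matched vehicle ΔCt to get ΔΔCt. Induction is 2^(−ΔΔCt).

Several reproducibly induced genes identify a responder, whatever the slides show. Being full of carbon does not. Evidence for the staining failure is narrow, so stain a few lungs in parallel to see how your line performs.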